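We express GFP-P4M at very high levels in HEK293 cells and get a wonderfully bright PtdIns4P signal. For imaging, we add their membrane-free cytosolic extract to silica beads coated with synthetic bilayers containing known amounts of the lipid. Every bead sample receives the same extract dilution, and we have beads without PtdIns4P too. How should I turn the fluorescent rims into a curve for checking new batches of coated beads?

Build a standard calibration curve. High P4M expression causes trouble when you map compartments inside the cells making it. In Toxoplasma, for example, it can cause granule cargo vesicles to accumulate and then light them up. Your cells merely supply the protein. The membranes you measure are synthetic coatings with no secretory traffic to stall, so cargo staining would add nothing and you can keep this probe.

Let binding reach a steady level, and image each bead at its equator with fixed settings below detector saturation. Measure the mean intensity in a narrow ring over the rim and subtract the nearby solution background. Next subtract the corresponding value for beads without PtdIns4P. Average the beads within each preparation, and plot that value against the known lipid percentage, using independent coatings to estimate the error.

Read new batches from the rising part of the curve, since a plateau cannot distinguish lipid amounts. Keep bead number, the other lipids and incubation time constant, and run fresh standards whenever you change the extract.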